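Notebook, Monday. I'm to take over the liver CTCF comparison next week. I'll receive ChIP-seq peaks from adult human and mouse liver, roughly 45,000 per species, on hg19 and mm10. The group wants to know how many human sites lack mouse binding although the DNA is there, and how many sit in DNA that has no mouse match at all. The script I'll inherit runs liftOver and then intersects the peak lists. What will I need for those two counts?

Both counts depend on where I draw the line for "no match", and the script gives me only "not mapped by liftOver". A multispecies alignment can place peaks that liftOver misses. If that happens with CTCF, I'd be filing sites with mouse counterparts under missing DNA.

So I need Ensembl EPO for the same assemblies. I'll use minMatch 0.1 for liftOver, and accept EPO placements with at least one human base opposite a mouse base. Only sites that fail both become non-alignable.

I don't know how trustworthy the rescued sites will be. I'll take a few hundred liftOver failures plus some successes, and demand 10% aligned from both sources. If plenty of failures map with the same neighboring genes, and the sources agree where both succeed, the union stays. If hardly any map, liftOver will do. Conflicting positions or broken gene order will mean a stricter cutoff.

Then I'll intersect the placed sites with mouse peaks, treating one overlapping base as conserved. Placed sites without overlap give my first count, and double failures give my second.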